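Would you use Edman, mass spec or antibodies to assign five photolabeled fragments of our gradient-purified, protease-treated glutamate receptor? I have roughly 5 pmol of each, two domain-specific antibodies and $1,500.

I'd use mass spec. Five picomoles is ample for in-gel digestion and LC-MS/MS, and it copes with mixed bands and blocked N termini. At typical academic rates of $100 to $200 per band, all five should cost $500 to $1,000, though get a quote first.

Submit about half of each, stained with colloidal Coomassie, and request a semispecific search so that ends made by your original protease can be found. Ask about chymotrypsin for membrane-rich pieces, where trypsin gives poor coverage. Assign each fragment from where its peptides cluster and its apparent size, allowing for glycosylation. You don't need to detect the adduct itself for that.

Use about a tenth for blots with your two antibodies. They won't define boundaries, but they provide a cheap check that the assigned fragment lines up with the label. That matters because an abundant unlabeled fragment can comigrate with a scarce labeled one.

Save the remaining material and money for Edman on one or two ambiguous bands. It is the better choice when you need an exact cleavage site, and five or six cycles usually place a fragment in a known sequence. You'll be near the practical limit after transfer losses, so check the facility's minimum before dividing the samples, and blot that portion onto PVDF, since nitrocellulose won't survive the chemistry.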